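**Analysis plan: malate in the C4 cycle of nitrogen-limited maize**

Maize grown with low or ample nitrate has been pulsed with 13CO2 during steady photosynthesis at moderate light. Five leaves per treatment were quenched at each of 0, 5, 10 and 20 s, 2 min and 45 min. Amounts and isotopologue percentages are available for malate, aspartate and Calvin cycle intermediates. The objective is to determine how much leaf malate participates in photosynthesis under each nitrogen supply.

The customary calculation would be 100 minus the percentage of unlabelled malate (m0) at 45 min. We will use this only as an upper limit, because even a stable endpoint can include malate labelled slowly outside photosynthesis.

Our primary estimate will use aspartate as a clock, since it shares malate's precursor and is almost entirely active. After verifying that its m0 falls towards zero in one phase, we will fit, separately for each treatment:

malate m0 (%) = a + b × aspartate m0 (%)

Only individual samples from 0–20 s will enter the fit, and residuals will be examined for linearity. The active percentage will be 100 − a, reported with its confidence interval. The active amount will be total malate × (100 − a)/100.

This assumes similar labelling rates for aspartate and active malate. Slower malate turnover would bias it downwards, and inactive aspartate would bias it upwards. Because findings differ among laboratories and the pools are unconfirmed, we will tabulate both estimates to see whether the choice matters at either nitrogen supply.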